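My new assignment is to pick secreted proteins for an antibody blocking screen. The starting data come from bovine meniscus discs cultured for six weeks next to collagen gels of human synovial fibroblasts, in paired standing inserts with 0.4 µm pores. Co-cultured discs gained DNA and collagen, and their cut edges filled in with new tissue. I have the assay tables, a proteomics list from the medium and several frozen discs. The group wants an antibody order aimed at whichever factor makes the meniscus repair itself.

Bulk DNA and collagen measurements count everything on a specimen, whoever made it. Over about three weeks, fibroblasts can leave a collagen gel, reach the standing insert next door and cover its contents with cells and matrix. If that filled these edges, I could spend the antibody budget chasing self-repair that never occurred. The evidence for such crossover is thin and labs disagree, so I have to check our material.

The deciding test comes before the order. I will section the frozen discs with their new edges intact and stain for a human-specific nuclear marker. Synovial gel must stain, and unexposed meniscus must not. Cell shape and collagen I cannot settle this, because meniscus cells can look the same. Earlier washing may have stripped loose cells, so I also want a fresh run.

In that run, I will keep the species difference and cell-free gel controls, and put some fibroblast gels beside vacant inserts. Any cells in those would establish crossover, but vacant inserts that stay clean cannot vouch for wells where a disc might draw cells in.

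I will inspect discs, walls and floors weekly, fixing extra wells in the second and third weeks if imaging is difficult. I want to know whether filling starts before cells arrive. At the end, I will image the discs in place before rinsing, stain both membrane surfaces and the floor for nuclei, and test each disc for human cells ahead of the biochemistry.

Then I will calculate the share of wells with crossover and estimate the gain with and without them. If cells crossed, we will try hanging inserts and repeat these checks.

Finally, I will give other discs filtered conditioned medium. If it reproduces the repair, the screen has a sound basis and a convenient assay. If it fails, short-lived factors or reciprocal signaling remain possible. Meanwhile, I will tell the group that co-culture improved filling, contact has not been ruled out, and the order should wait.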